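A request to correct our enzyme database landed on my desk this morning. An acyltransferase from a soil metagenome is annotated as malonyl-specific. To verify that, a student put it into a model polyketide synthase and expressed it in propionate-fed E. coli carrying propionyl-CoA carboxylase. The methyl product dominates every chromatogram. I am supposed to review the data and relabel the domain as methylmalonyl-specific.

Would a correctly annotated domain look any different? Possibly not. These cells make ample methylmalonyl-CoA but keep little malonyl-CoA free, so even a true malonyl domain can give twentyfold more methyl product. More replicates would only repeat the imbalance. I cannot separate preference from availability with one feed.

The annotation has to be judged in cells that have malonyl-CoA to spare. I will request a host carrying the malonate importer MatC and the malonyl-CoA ligase MatB, and four conditions: with and without matBC, each with and without 20 mM neutralized sodium malonate. All keep 20 mM propionate for the other modules, with induction by 0.1 mM IPTG and six days at 18 °C.

Then I will quantify both products. If desmethyl titre climbs and takes over when genes and malonate are combined, the annotation stands. A hundredfold swing in ratio is possible, although this domain may differ. A flat response counts against it only once LC-MS confirms that malonyl-CoA rose. Meanwhile, I am leaving the label and marking its experimental specificity undetermined.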